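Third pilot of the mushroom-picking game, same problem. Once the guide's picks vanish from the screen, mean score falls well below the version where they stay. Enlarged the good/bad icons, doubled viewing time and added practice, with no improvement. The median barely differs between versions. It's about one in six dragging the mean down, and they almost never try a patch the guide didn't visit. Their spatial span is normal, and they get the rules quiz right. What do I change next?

I'd check for exact copying before changing anything. Hiding a demonstration can lead a minority to reproduce it, bad picks included, even when they know the rules. That looks like forgetting in the mean, but your players seem to remember the locations.

In your logs, count omitted good picks and repeated bad ones per person. Flag anyone who copies the guide's whole set on at least half the rounds containing bad picks, and compare versions. Copiers lose most after poor guides and nothing after perfect ones.

Choices alone won't tell you why they stay with the guide:

1. They may treat it as a recall test, or copy to save effort. Say that only mushrooms earn points, though copying may persist.
2. They may remember where the guide went but forget what was found, which spatial span doesn't test. Show fewer picks if so.
3. If they repeat only good picks, they may think that other patches are off limits or bad. Say that others can be just as good, and require one practice pick elsewhere.
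4. Or they may prefer a safe bet. If exploring pays, show the odds or soften the penalty for bad mushrooms.

Then pilot both versions with about 30 people each, since you'd expect only five such players in the hidden group. Finish by testing recall of locations and outcomes separately, and asking what they were trying to do. If they understand, remember and still copy, keep them in, and preregister the proportion of copiers as an outcome alongside score. Also report the gap without them, but only descriptively, since the version affects who copies.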